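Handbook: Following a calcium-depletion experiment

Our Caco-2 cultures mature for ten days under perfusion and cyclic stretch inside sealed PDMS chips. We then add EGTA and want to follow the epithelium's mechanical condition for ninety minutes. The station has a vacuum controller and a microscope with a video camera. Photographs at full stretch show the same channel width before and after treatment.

1. Film abrupt releases from steady 10% stretch, at ten frames per second for at least five seconds. Soft epithelium barely affects extension, but its damping can lengthen recoil by half.
2. Fit strain after any jump to ε_rest + A·exp(−t/τ_c), because the retardation time τ_c captures that damping.
3. Trypsinize, confirm removal and repeat with identical pneumatics to establish the device's baseline. Damage should move τ_c toward it.
4. Check that untreated chips stay above baseline by more than their scatter, because results differ between labs.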